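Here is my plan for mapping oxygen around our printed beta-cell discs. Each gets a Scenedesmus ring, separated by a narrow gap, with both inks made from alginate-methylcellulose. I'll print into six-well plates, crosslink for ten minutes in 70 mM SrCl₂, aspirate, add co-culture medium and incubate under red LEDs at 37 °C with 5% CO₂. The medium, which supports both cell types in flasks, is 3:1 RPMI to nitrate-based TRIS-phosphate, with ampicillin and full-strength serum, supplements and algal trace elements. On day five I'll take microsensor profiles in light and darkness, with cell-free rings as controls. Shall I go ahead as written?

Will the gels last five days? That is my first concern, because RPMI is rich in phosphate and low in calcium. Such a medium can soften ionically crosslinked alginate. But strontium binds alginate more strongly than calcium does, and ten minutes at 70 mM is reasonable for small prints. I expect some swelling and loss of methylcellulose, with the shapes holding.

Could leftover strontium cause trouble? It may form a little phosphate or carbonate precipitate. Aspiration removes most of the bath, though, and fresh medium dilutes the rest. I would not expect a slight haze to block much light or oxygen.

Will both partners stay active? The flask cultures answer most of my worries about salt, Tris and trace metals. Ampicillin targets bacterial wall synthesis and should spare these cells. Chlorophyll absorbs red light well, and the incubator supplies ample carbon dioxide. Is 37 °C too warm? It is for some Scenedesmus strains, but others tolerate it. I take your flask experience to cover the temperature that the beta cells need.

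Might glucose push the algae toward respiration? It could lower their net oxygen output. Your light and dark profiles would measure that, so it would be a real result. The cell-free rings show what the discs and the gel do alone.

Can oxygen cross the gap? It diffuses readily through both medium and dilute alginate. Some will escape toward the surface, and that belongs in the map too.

Is there any step that the flasks have not tested? Yes, the printed algae go straight from strontium into an RPMI-rich medium. Nothing in the ingredients predicts harm, so here I rely on what has been observed experimentally. Scenedesmus handled that way can look healthy initially, then stop photosynthesizing and die within days. A five-minute soak in algal medium beforehand prevents it, while a quick rinse does little. Why it works is unknown.

Would your controls explain such a loss? No, dead rings would simply resemble cell-free rings in both light and darkness. You might decide that algae cannot supply useful oxygen in this geometry.

So I would not go ahead as written. Crosslink for ten minutes, aspirate, and immediately submerge the whole construct in TRIS-phosphate for five minutes. Use your nitrate version, since ammonium harms mammalian cells. Then replace it with co-culture medium and incubate as planned.

Will that suit your cells? The evidence for the rescue covers only one strain, so keep a few unsoaked prints and some rings held in algal medium for comparison. Follow greening and photosynthetic yield on days one, four and seven, and compare beta-cell viability with and without the soak. Soaked algae can take four to seven days to catch up, so a weak early reading need not mean failure.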